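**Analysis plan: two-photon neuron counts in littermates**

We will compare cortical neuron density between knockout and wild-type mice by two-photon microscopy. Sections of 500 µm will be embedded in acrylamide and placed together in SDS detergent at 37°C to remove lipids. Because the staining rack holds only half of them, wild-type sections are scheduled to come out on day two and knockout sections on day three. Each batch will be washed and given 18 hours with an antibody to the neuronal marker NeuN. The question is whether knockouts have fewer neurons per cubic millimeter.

This schedule could manufacture neuron loss. In mouse cortex so prepared, NeuN staining extends less deeply after three days of clearing than after two, and two-photon imaging cannot reveal unlabeled cells. We will stagger the starts, mix genotypes within batches, and provisionally clear everything for two days.

Because findings vary between laboratories, we will first clear matched spares for one, two and three days, then stain and image them identically. We will compare background-subtracted brightness and the depth at which it falls to half maximum, and apply the best time permitting central imaging to both genotypes.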